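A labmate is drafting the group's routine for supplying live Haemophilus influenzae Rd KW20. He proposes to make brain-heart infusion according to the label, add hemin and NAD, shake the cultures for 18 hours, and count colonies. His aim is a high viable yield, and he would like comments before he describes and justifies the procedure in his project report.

Broth made to the label is near neutral and delivers roughly a quarter of the live cells obtainable from pH 9.0. He should adjust it with NaOH, sterile-filter it, and supplement it just before inoculating.

His report can safely say that, for this strain, medium and harvest time, starting at 9.0 instead of 7.5 raises viable yield about fourfold, most likely by countering acidic waste. Claiming that it is proven to prevent acid death, or that 9.0 is optimal for every strain, would go too far. His routine should specify pH 9.0.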